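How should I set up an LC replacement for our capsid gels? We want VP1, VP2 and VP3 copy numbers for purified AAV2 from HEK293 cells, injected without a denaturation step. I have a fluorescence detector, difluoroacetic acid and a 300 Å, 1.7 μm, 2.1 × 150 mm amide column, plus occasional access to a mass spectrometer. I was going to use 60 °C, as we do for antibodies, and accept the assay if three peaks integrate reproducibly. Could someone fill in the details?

Best answer: Set the column to 25 °C before you optimize anything else. At 60 °C, AAV2's VP1 and VP2 overlap, and the integrator hands some VP1 fluorescence to VP2. Expect the VP1:VP2 ratio to come out at about half the cool value, sometimes with the ranking reversed. Your acceptance test would miss this, because the hot peaks are still visible and repeatable. Compromising at 45 °C still costs about a quarter of the ratio.

At 25 °C, the proteins are retained longer and the pair resolves nearly to baseline, perhaps owing to a conformational change or to greater partitioning into the column's aqueous layer.

Here is one workable procedure.

1. Prepare water and acetonitrile, each with 0.1% v/v difluoroacetic acid. Equilibrate at 85% acetonitrile, 0.1 mL/min and 25 °C.
2. Set excitation to 280 nm and emission to 348 nm, and inject 1 μg of undiluted sample.
3. Hold 85% acetonitrile for 3.5 minutes, then drop to 64.5% over 0.1 minute. Stay there for 7.1 minutes, and ramp to 58.5% over 21.3 minutes.
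4. Integrate four peaks. VP3 comes first, followed by a small peak that could be a modified form of it, then VP1, then VP2.
5. Calculate copies per capsid as 60 × peak area / total area of the four peaks. Call these apparent copy numbers unless you calibrate.
6. When the spectrometer is free, collect and deconvolute intact spectra. Sum the extracted ion areas over each main protein's proteoforms, and scale the three sums to total 60.
7. Check that both detectors rank the proteins alike. The mass spectrometric ranking survives overlap, but its VP1:VP2 ratio climbs by more than half between 25 and 60 °C, so don't use it to correct a hot run.

Save this as a separate method from your antibody one, and validate it at 25 °C.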